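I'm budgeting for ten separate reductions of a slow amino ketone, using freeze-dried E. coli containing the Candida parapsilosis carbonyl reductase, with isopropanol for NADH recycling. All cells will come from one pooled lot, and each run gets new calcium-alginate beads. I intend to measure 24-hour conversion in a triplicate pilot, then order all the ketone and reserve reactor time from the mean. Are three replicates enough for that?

Variable expression would ordinarily be the concern, but a pooled lot takes care of it. Three replicates should give a usable mean. The trouble is that you would be fixing a budget around a carrier recipe that you have never varied. A component meant only to keep particles solid may also govern how much work the catalyst does, and no amount of repetition will reveal that. If calcium is the poorer option here, you will buy more ketone and reactor time than the product requires.

When Candida parapsilosis itself is entrapped, the choice of ion does matter. Newly made zinc beads can push difficult ketones well beyond what calcium beads achieve, with calcium winning only after repeated recycling. You have that yeast's zinc enzyme, the same cosubstrate and no recycling, so zinc is worth trying first. I can't promise a gain, though. The effect hasn't been traced to the enzyme, and a bacterial host may respond differently.

Enlarge the pilot to three slurries, and split each between chilled baths of 2% w/v zinc chloride and calcium chloride. Keep the beads at 1.5–2 mm, allow 12 hours for curing, and wash three times with 50 mM Tris, pH 7.5. Run all six at equal biomass on your amino ketone, sampling at 2, 4, 8 and 24 hours. A real benefit should appear as a consistent zinc lead larger than the scatter between slurries. Confirm enantiomeric excess, and then base your order on the mean for the better ion.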